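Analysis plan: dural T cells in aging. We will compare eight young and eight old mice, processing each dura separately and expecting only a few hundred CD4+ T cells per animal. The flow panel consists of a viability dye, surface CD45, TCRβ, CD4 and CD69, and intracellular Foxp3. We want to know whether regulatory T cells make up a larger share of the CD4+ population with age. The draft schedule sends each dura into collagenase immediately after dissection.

The schedule stands. Processing order becomes a concern when dural cells need hours of stimulation to reveal their cytokines. In that case the tissue is stimulated whole and digested afterwards, because dissociated cells reportedly survive stimulation poorly. Foxp3 and our surface markers are stained without any stimulation, so these samples can go directly into enzyme.

Each dura will be digested for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. We will disperse it, filter at 70 µm and wash twice in cold PBS. Viability and surface staining will precede fixation, permeabilization and Foxp3 staining with a transcription factor buffer set.

The outcome is the Foxp3+ fraction of live CD4+ T cells, compared between ages with the mouse as the unit. Alongside each fraction p, we will report the CD4+ count n and the counting standard error, √(p(1−p)/n), so that imprecise values from sparse samples are visible.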